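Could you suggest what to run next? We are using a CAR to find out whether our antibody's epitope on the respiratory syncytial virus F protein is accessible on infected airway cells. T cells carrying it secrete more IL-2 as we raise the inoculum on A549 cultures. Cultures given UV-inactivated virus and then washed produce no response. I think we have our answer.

First, titrate purified virions onto the T cells without airway cells, and read IL-2 after 24 hours alongside no-virus, irrelevant-CAR and non-transduced controls. F also coats virus particles, so progeny released during coculture could drive your whole trend. Your UV control produces no progeny and cannot exclude this.

Your CAR may or may not respond. If it alone does, the coculture IL-2 could reflect particles, cells or both. In either case, establish accessibility separately by staining unpermeabilised infected cells with your antibody and showing that the CAR specifically lyses them.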